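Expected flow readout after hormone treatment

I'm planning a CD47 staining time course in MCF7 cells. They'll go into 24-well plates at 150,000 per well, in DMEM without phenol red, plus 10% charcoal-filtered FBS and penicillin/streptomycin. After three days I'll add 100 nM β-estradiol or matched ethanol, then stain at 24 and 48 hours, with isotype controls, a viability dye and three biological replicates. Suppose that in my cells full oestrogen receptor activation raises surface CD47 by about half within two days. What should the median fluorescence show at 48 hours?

The estradiol wells should show about 1.5 times the CD47 signal of the ethanol wells at 48 hours. A dose of 100 nM saturates the receptor, so you should get the full response you have assumed.

The serum could undo this if it drove CD47 so high that estradiol had little left to add, most plausibly by supplying oestrogen of its own. However, charcoal treatment removes most of the steroid, the medium lacks weakly oestrogenic phenol red, and three days is a standard withdrawal period for MCF7 cells. Residual oestrogen should be roughly in the low picomolar range or below, leaving most receptors unoccupied. Other serum factors may influence baseline CD47, but both groups receive the same serum for the same time, and the ethanol control captures that baseline.

The prediction therefore holds. Gate on live single cells, subtract each condition's isotype median, and compare with the 48-hour ethanol wells within each replicate. If those read 2,000 units, expect roughly 3,000 with estradiol, probably with a smaller rise at 24 hours.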